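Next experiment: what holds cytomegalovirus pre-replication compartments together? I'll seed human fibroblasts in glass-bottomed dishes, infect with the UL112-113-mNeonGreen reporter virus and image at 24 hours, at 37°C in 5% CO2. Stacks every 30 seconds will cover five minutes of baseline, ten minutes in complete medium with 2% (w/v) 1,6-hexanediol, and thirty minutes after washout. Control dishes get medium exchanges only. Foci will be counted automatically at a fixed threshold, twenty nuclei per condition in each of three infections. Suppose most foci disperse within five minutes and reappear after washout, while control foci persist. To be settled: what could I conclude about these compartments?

My first question is whether hexanediol could simply be injuring the cells. At 2% it is about 170 mM, a sizeable addition to roughly 300 mOsm medium, but it should cross membranes within seconds to a minute, so the osmotic imbalance is brief. Serious damage is mainly a concern at 5–10% or with longer exposure. Dispersal within five minutes followed by reassembly fits injury poorly.

Could I be losing only the signal? Forty-five minutes means about 90 stacks, but controls receive the same light, and bleaching would not reverse at washout. A fixed threshold can miss dim remnants, so dispersal need not mean that every molecule has left.

Diffusion across a micron takes roughly seconds or less, leaving ample time for loosely held protein to escape. Maturing a replacement pool of newly made protein would probably take longer than the washout, so I read recovery as reassembly.

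I'd conclude that at 24 hours, UL112-113 is concentrated in most of these compartments by reversible, hexanediol-sensitive interactions, probably weak hydrophobic ones. That supports a liquid-like condensate over a stable aggregate, although it doesn't alone prove phase separation or exclude an underlying viral DNA scaffold.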